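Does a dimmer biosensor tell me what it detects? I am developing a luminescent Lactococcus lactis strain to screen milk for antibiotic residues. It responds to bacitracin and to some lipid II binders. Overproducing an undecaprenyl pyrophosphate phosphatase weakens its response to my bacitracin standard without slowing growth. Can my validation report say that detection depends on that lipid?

Not yet. An overproduced enzyme can cost healthy cells half their light for nonspecific reasons. You need a change in EC50, the dose giving a half-maximal response.

Try building up the lipid by deleting its main phosphatase, if the cells tolerate that. Run complete subinhibitory dilution series on parent and mutant, scale each between its own baseline and plateau, and fit EC50. A decrease for bacitracin that is absent for your lipid II binders supports the claim. This approach comes from Bacillus subtilis and has a mixed record elsewhere, so test it with those controls in Lactococcus.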